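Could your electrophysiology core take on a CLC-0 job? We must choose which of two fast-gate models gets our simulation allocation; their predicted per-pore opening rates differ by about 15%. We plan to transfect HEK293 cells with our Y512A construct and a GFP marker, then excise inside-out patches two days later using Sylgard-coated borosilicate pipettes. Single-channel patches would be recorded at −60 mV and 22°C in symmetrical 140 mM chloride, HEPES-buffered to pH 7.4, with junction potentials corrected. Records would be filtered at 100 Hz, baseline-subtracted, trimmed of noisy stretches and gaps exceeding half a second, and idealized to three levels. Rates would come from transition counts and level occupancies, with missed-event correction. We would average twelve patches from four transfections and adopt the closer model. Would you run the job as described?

A 15% separation leaves little room for systematic error, so the question is whether the counted transitions all belong to the fast gate. Filtering at 100 Hz gives a dead time of roughly 2 milliseconds. Fast-gate dwells at this voltage should mostly last several to tens of milliseconds, making the planned missed-event correction reasonable. Voltage, chloride, pH and temperature are controlled, and endogenous channels are unlikely to mimic two equally spaced CLC-0 conductance steps.

The harder issue is the common gate, which shuts both pores together. In wild-type CLC-0, its closures usually last seconds, so removing long gaps largely isolates fast gating. However, tyrosine 512 coordinates the central chloride and lies near the gating glutamate, in a region involved in common gating. Replacing it with alanine could suppress common closures, which would be harmless, or shorten them enough to survive the half-second cutoff. Any survivors would be scored as two closed fast gates, because both states carry zero current.

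That would inflate the closed time used to calculate the opening rate. As a rough illustration, if each pore is closed 20% of the time within bursts, common closures occupying just 4% of the retained record would add about a fifth to the total closed time. If they contributed few transitions, the estimated rate would fall by about 17%, exceeding the separation between the models. Neither missed-event correction nor averaging twelve patches would remove this bias.

The recordings can proceed, but the analysis needs one added safeguard: verify that the retained bursts behave as two independent pores before choosing a model. Occupancies should be binomial, and zero-current dwells should form one exponential with a rate twice that of the middle-to-upper transition. If they do not, fit a separate common closed state and use the resulting fast-gate rate. Whether Y512A produces enough brief closures is uncertain, but it is quite clear that modest contamination could send the allocation to the wrong model.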